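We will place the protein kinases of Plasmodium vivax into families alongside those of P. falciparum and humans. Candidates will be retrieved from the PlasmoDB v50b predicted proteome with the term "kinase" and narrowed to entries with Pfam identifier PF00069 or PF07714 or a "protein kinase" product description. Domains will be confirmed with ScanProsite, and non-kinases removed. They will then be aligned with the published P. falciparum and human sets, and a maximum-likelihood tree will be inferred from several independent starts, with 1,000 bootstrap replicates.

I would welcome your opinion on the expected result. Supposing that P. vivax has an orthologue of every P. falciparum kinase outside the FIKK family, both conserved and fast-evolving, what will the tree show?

The outcome depends on whether the orthologues reach the alignment and whether they retain enough signal to pair correctly.

Retrieval by keyword could miss a kinase annotated only as a hypothetical protein. To distort the overall comparison, however, this would have to affect a substantial share of the set. P. vivax annotation draws heavily on orthology with the well-curated P. falciparum genome, and PlasmoDB text searches can also match domain annotations. The filter accepts either a Pfam match or a product description, giving divergent kinases two routes through. A few unusual kinases or pseudokinases might be lost there or at the ScanProsite step, but widespread loss is unlikely. Any such loss would also be conspicuous as an unpartnered P. falciparum sequence, which can be checked by a reciprocal similarity search before being called absent.

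Rapid evolution and low-complexity insertions could also mislead the tree through poor alignment or long-branch attraction. Yet the two parasites separated far more recently than their kinase families arose, or than either lineage separated from humans. Even fast-evolving catalytic domains should therefore resemble their orthologues much more than any paralogue. The uncertainty will mainly affect deep branches and the family placement of orphan kinases.

The tree should thus show essentially every non-FIKK P. falciparum kinase paired with its P. vivax orthologue, generally with strong bootstrap support, on short branches for conserved kinases and longer ones for fast-evolving kinases. Many pairs will fall within the CMGC, AGC, CAMK, CK1, NEK and TKL groupings, with others forming parasite clusters such as the CDPKs or remaining orphans. Neither parasite should contribute to the human tyrosine kinase group. The main difference will be the FIKK clade, with about twenty P. falciparum members against a single P. vivax member pairing with FIKK8. The planned method should recover this pattern.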